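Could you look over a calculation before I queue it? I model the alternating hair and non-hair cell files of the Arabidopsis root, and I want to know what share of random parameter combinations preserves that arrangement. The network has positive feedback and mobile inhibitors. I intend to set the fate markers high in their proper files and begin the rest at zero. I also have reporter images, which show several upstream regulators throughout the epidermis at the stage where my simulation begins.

Give those upstream regulators their own steady-state starting levels, recalculated for each parameter combination. Take their mRNA and protein equations for a lone cell, remove inputs that appear later, and solve production minus loss equals zero for all of them together. A root finder is safer than a long integration, which could end partway through an oscillation. Repeat from different guesses to see whether the answer is unique.

Next, copy the solution into the files where your reporters show expression, and add the fate markers. Do not fill in anything the root still lacks or anything whose induction you want to test.

With empty cells, a feedback loop can fire before its inhibitor has built up. The file then keeps the wrong identity, and you reject parameters that could have preserved the right one.

This could cost you most of your successes, but I know the size only for a fly network. Queue your original start alongside the new one, using the same combinations, and publish both percentages. Equilibrium only approximates a growing root, and it makes the target easier to reach.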